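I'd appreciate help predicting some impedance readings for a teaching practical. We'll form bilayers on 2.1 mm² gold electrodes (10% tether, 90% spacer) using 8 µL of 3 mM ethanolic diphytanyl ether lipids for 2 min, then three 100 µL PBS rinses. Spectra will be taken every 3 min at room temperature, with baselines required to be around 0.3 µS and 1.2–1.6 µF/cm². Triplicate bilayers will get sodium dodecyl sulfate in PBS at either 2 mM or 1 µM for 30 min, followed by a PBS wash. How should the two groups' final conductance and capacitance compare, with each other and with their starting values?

Each final reading differs from its baseline by liquid exchanges and elapsed time as well as by detergent. Exchange could disturb the bilayer, but these membranes are anchored and have already survived three rinses before meeting the baseline criteria. Handling would need to raise conductance severalfold to mimic detergent damage, whereas gentle, bubble-free exchange should cause only small shifts. Both groups receive the same handling, so it should largely cancel between them.

The wash might also reverse the detergent's effect. That holds for SDS that has merely inserted, but 2 mM is around or above its critical micelle concentration in PBS, roughly 1–2 mM, far below the 8 mM in water. Detergent greatly outnumbers membrane lipid and can extract the untethered majority. Ether linkages do not prevent extraction, and washing cannot replace lost lipid. At 1 µM, roughly a thousandfold below micellisation, insertion should be slight.

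The 2 mM group should therefore finish with much higher conductance, plausibly tenfold or more as a rough estimate, and clearly higher capacitance as water replaces lipid near the gold. Washing should give at most partial recovery. The 1 µM group should remain near its starting values of about 0.3 µS and 1.2–1.6 µF/cm².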